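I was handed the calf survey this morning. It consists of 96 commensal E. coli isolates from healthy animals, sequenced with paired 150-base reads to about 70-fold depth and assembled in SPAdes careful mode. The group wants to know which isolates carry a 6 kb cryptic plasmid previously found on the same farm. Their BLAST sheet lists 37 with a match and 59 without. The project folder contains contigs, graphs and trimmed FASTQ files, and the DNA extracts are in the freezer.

The 59 blanks are where the work lies. They tell me what SPAdes kept, and it can throw away a whole plasmid that was sequenced perfectly well.

Could I just search the graphs? That might reveal a fragmented plasmid, but another blank would settle nothing, since the graph has been through the same simplification as the contigs. Neither 70-fold depth nor 37 successful recoveries clears the other isolates. I don't know how often this particular plasmid gets dropped, so I need the reads for all 59.

First I'll add the plasmid reference to each isolate's assembly and map its trimmed reads to the combined file. That way, reads from shared sequence will show up as ambiguous.

Next I'll tabulate breadth, which is covered plasmid bases over plasmid length, and relative depth, which is median plasmid depth over median chromosomal depth. I have no established cutoffs, so I'll derive them from confirmed carriers and negative controls. In carrier controls I must remove the assembled copy of the plasmid, or it will compete with the reference for reads.

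Almost full breadth at a depth typical of carriers will count as present. A covered mobile element on its own won't. A faint signal could be contamination or a small subpopulation, so I'll mark it unresolved.

Then I'll run plasmidSPAdes and search its output, starting with the mapping positives and trying other k-mer settings if needed. An empty result won't overturn convincing mapping, because that program overlooks plasmids at chromosomal depth. Unresolved isolates get PCR from the frozen extracts.

For now I'll tell the group "at least 37 of 96, with the rest not detected in the assembly". Afterwards, well-sequenced isolates without plasmid-specific coverage become "not detected in the reads", with a note that loss in culture, extraction or library preparation remains possible.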